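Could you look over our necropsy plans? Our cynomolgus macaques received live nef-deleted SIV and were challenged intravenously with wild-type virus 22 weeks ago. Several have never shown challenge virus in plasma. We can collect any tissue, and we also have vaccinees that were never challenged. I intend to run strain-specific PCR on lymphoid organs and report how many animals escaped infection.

An infection suppressed months ago can escape PCR, so also look for traces of Nef, which your vaccine lacks. Collect live mesenteric node cells and measure T cell cytokine responses to Nef peptides the vaccine cannot encode, subtracting medium-only background. Fix spleen and stain it for wild-type Nef, scoring blind. Report aviraemic animals with either reproducible signal as probable controlled or cleared infections, apart from viraemic and wholly negative animals. Validation is sparse, so check both assays against your unchallenged vaccinees. Even complete negatives cannot prove sterilising protection.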